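Anyone typing gene copy number by PCR would take tight clusters at whole numbers as a sign of accuracy. I would have too, before today's reading. A variant at a primer site can stop one copy from amplifying, dropping the sample neatly into the cluster below. Independent primer sites expose the loss.

What I take from this is that an assay can behave beautifully on the targets it sees while giving no hint of the others.

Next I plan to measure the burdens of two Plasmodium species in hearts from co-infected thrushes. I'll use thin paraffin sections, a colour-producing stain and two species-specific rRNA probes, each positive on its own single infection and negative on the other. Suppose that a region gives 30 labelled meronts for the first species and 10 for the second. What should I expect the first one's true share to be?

My clean controls offer the same comfort as those clusters, and say equally little about completeness. A meront that binds no probe drops out like the unamplified copy. If the second probe misses more, the obvious 75% is too high, and I could name the wrong species as predominant. Such losses do occur in mixed infections, though the suspected cause here is rRNA folding, and I can't predict which birds will show them.

So each heart gets a genus-wide probe on the intervening section. A genus count near 40 would support 75%. A count of 80 would leave half the meronts unassigned, and the first species anywhere from about 38% to 88%. Those bounds are only arithmetic, assuming no third species and even detection by the genus probe. I would report the range and the unassigned half, and name no winner.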